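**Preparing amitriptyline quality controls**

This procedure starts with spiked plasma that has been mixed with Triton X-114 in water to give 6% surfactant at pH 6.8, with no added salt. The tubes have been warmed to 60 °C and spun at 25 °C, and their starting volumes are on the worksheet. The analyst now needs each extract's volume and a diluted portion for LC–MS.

The position of the surfactant phase depends on salt concentration and determines how it is collected. With 20–30% ammonium acetate, it can rest above a second aqueous layer that must be removed by microsyringe. These controls receive no salt, so the surfactant collects at the bottom and ordinary decanting is correct.

1. Confirm the usual two layers as you unload the rotor. The viscous lower one is the extract.
2. Pour off the supernatant and note its volume. This single pour removes the only aqueous layer.
3. Spin again briefly and remove any drained droplets, which would otherwise count as extract.
4. Measure the surfactant volume, Vs, now, because it cannot be read once solvent is added.
5. Divide Vs by the aqueous volume to obtain the phase ratio. Divide the plasma volume by Vs to obtain theoretical preconcentration, and label it as relative to plasma.
6. Add ethanol to reduce viscosity for injection. Record the final volume so that the calculation can allow for this dilution.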